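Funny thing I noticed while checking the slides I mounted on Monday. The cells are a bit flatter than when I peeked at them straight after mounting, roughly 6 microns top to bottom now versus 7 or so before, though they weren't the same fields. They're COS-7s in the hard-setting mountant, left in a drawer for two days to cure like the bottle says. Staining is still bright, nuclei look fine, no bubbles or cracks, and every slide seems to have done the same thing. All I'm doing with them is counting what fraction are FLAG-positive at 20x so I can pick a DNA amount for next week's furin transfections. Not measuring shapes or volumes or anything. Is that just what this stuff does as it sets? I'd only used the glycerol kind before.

Yes, that's normal. Hard-setting mountants lose water and shrink as they cure, which flattens the cells a little, whereas the glycerol kind stays liquid. Going from about 7 to 6 microns is unremarkable, and different fields can vary that much anyway. It won't change which cells are FLAG-positive, so go ahead and count.

- Use the same exposure throughout, setting the positive cutoff on untransfected cells if you have them.
- Choose fields in the nuclear channel so bright cells don't sway you, and score 200 to 300 cells per DNA amount.

For next week's furin transfections, take the lowest amount that gets close to the best positive fraction with healthy-looking cells.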